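A researcher studying non-infectious virus-like particles would naturally take shell protein spun down from culture fluid as evidence of particles. Yet a mutant that assembles nothing recognisable can give a strong protein band, probably because clumps leave the cell on bits of membrane. It takes electron microscopy to tell.

Someone using an antibody to detect DNA:RNA hybrids in bacterial DNA runs a similar risk. Leftover double-stranded RNA binds it too, and can even rise and fall across mutants just as hybrids should. Both assays return a convincing answer to a wider question than the one asked.

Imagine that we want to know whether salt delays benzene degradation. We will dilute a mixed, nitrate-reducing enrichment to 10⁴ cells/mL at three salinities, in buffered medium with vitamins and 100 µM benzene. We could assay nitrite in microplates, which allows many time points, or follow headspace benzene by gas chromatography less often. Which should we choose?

Ask what else could produce each signal, because whatever does will be booked to our target. Nitrite, like the band and the spot, has another source: community members oxidising something besides benzene. If salt slows them, we could get a beautiful dose response, and publish it as an effect on degradation that had not yet begun.

So choose chromatography. Starting from so few cells, these enrichments can grow strongly and reach about 0.5 mM nitrite with their benzene intact. Timing suggests that vitamins are the fuel, though that is unproven. Benzene disappears later, while nitrite is accumulating more slowly, so the steep early curve cannot be converted into consumption. Set up many replicates, with uninoculated controls at each salinity, follow them for at least five weeks, and compare the times at which measured benzene starts to fall.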